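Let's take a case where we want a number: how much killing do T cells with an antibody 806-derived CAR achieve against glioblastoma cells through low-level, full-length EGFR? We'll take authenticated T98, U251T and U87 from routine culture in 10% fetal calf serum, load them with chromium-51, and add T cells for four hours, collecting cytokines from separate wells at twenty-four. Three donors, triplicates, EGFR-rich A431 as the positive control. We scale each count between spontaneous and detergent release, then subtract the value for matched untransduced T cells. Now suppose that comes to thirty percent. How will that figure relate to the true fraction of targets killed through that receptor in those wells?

Imagine our thirty percent proves wrong although A431 lysed and the untransduced cells stayed quiet. What could those controls have missed?

We might have credited the wrong antigen, since 806 also binds EGFRvIII. For that to explain much of the signal, a substantial share of the targets would have to express the variant. But EGFRvIII usually sits on extrachromosomal amplified DNA that is lost in serum culture, and these long-established lines are standard EGFRvIII-negative backgrounds. U87 has to be engineered to express it. With authenticated parental stocks, this is remote.

We might instead have counted antigen-independent killing peculiar to the transduced cells. Matched untransduced cells already cover alloreactivity and most activation-related killing, and any excess over four hours is likely to be a few points at most. An EGFR knockout target would test that formally.

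Finally, we could have distorted the number in converting chromium to deaths. Spontaneous and detergent release set sensible limits, though some fatally hit cells won't have released their label yet. Subtraction also ignores overlap between the two routes of killing, but with an illustrative 5% background, thirty points becomes 30/95, or about 32% of the otherwise surviving targets.

So we should read thirty percent as a fair estimate of the fraction lysed through CAR recognition of full-length EGFR, roughly three targets in ten. It applies to that effector ratio and those four hours, and killing may well be greater by the time we collect cytokines.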